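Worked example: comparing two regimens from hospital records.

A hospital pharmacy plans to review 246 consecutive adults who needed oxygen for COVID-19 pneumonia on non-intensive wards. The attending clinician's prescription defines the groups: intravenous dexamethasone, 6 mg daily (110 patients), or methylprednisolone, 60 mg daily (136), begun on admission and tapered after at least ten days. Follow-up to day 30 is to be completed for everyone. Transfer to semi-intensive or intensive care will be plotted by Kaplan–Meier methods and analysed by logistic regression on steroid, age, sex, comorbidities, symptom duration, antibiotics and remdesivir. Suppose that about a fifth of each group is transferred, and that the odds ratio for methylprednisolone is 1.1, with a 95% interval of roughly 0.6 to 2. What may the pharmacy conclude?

I first wonder whether clinicians gave the two steroids to different kinds of patient. Comorbidities, antibiotics and remdesivir are already in the model, so imbalance in those is largely handled, although about 49 transfers is a thin basis for so many terms. Initial oxygen requirement is missing, and sicker patients might have received methylprednisolone. As a rough illustration, if severe disease tripled the risk and affected 40% of one group against 25% of the other, it would distort the risk ratio about 1.2-fold. That could move the estimate across 1, but it would take a much larger imbalance to conceal a clear difference. Requiring oxygen on a non-intensive ward also narrows the range of severity.

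Then I consider patients who die without transfer. Logistic regression counts them as not transferred, and Kaplan–Meier curves would censor them. This would mislead if ward deaths differed substantially between groups. Nothing given suggests that, and complete follow-up makes it easy to report transfer or death alongside.

What limits me most is precision. Starting from a 20% risk, odds ratios of 0.6 to 2 correspond to about 13% to 33%. That includes both a worthwhile benefit and substantial harm, and is wider than the bias I would expect.

I think the pharmacy may conclude that transfer rates were similar in these patients and that the adjusted analysis found no evidence that either regimen was better. It should give the interval and avoid claiming equivalence or non-inferiority. The finding applies to the regimens as prescribed, since 60 mg of methylprednisolone corresponds to roughly 11 mg of dexamethasone, nearly twice the comparison dose.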